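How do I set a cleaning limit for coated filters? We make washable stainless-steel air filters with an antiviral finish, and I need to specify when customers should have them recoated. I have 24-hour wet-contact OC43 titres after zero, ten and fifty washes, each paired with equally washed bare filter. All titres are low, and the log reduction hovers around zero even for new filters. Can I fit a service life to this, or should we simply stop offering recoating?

Neither decision follows yet. Uncoated steel filter can lower recoverable OC43 more than ten-thousandfold in 24 wet hours, so an intact finish and a worn-off one could both score zero.

Rerun with at least three sterile plastic dishes, matched for inoculum, film, time and recovery, plus bare filter recovered immediately. Using mean log₁₀ titres per cm², immediate minus plastic gives natural decay, plastic minus bare gives the steel's contribution, and bare minus coated gives the standard reduction. Plastic minus coated is a nonstandard measure of the whole filter. Don't fit coating life to it, since washing may expose active metal.

If the steel is active, measure wear by drying. At each wash count, put 75 µL on 2.5 cm coated and bare squares and on plastic. Dry them uncovered in a safety cabinet for about three hours, then recover and titrate. Verify that bare steel stays near plastic, as the evidence across materials is thin. Then plot bare minus coated against washes and find where it drops below your specification. That limit applies to this virus under drying conditions.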